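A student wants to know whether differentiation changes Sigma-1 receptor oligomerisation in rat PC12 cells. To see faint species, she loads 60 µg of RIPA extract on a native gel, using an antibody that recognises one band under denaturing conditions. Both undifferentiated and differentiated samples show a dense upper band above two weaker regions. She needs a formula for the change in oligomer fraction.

The heavy RIPA load makes that upper band suspect: such bands can survive knockout and fade with dilution, despite clean denaturing blots.

Let receptor signal be S, its oligomer fraction f, and background B. Counting everything yields (fS+B)/(S+B). With S and B constant, any change in f is multiplied by S/(S+B), so background twice S leaves only a third of it.

She should therefore compare f = middle/(middle + lower) between samples. Since rat cells may behave differently, she must confirm that knockout removes both regions and that an antagonist shifts lower signal into the middle.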